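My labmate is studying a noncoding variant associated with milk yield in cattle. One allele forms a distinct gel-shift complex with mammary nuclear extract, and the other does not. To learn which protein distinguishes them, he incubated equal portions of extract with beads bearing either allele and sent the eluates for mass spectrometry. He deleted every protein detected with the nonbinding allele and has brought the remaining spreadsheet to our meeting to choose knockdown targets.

I would hold off on knockdowns. Specific factors also cling weakly to the wrong sequence, so his deletion may have removed the answer, leaving mostly sticky proteins that happened to be detected on one side.

He should repeat the purification with the beads crossed. After prefractionating, he should set gel-shift salt, titrate poly(dI-dC) and halve the material. One half spends about an hour in the cold on nonbinding-allele beads, and its supernatant then goes onto fresh binding-allele beads. The other starts on binding-allele beads, and its supernatant goes onto fresh nonbinding-allele beads. DNA loading must match throughout. The opening round soaks up sticky proteins from both halves while withdrawing the factor from the control.

He can then wash the second beads alike, elute with salt steps, and submit the active fraction with its counterpart. Candidates should be ranked by spectra and distinct peptides, then tested alone and together.

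The approach has a short track record, so he should follow every round by gel shift. Activity must largely escape the nonbinding beads and withstand both incubations.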